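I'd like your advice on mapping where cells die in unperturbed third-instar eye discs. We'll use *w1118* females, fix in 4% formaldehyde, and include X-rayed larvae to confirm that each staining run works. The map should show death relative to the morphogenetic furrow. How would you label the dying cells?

**Reply:** Your quality check uses injured tissue, whereas your map concerns healthy tissue. Injury can supply so much signal that even an insensitive probe looks good. Every run could therefore pass on the X-rayed discs while a zone of natural death goes missing from your map.

Anti-cleaved Caspase-3 carries that risk, since it can report induced death clearly and barely label normal discs. I would try anti-cleaved Dcp-1, beginning at 1:200, with phalloidin to show the furrow. Take confocal stacks and look immediately anterior to it, where Dcp-1 can expose a strip of dying progenitors. Quantify the labeled area fraction in the anterior eye field under identical settings.

Don't count on finding the strip, because labs get conflicting results that remain unexplained. Test your own *w1118* discs first, and mark any empty region on the map as "no signal detected" rather than "no death."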